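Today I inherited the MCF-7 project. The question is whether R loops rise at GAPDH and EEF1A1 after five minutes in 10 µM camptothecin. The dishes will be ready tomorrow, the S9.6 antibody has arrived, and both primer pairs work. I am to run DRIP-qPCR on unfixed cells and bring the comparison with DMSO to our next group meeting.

A rushed harvest could report no increase where there really is one. Adding SDS straight away would turn trapped Top1 into permanent nicks, probably letting neighboring hybrids unwind, while DMSO samples would be mostly spared. So I will take off the drug, rinse with PBS, and let all dishes reseal their DNA in fresh medium for 15 minutes at 37°C before adding SDS/proteinase K. That timing has only narrow support, so I will also lyse a spare pair at once and see whether waiting gives the larger treated-to-DMSO ratio.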